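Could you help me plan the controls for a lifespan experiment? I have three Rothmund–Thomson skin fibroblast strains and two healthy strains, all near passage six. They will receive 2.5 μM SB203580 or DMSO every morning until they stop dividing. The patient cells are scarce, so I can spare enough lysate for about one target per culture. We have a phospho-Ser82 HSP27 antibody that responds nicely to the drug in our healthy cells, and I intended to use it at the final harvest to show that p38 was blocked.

Spend that lysate on total MK2. In Rothmund–Thomson cells, phospho-HSP27 may remain undiminished despite p38 blockade, probably through another kinase, so your antibody could make a successful treatment look like a failure. MK2 is phosphorylated by p38 itself.

1. Move the harvest forward. Collect DMSO and drug pairs from all five strains while they are young and proliferating, because senescence changes p38 activation unpredictably.
2. Use spare healthy cells to locate activated MK2 with anisomycin (30 μM, 45 minutes), and verify that phosphatase removes the shift.
3. Resolve 45–50 kDa clearly, with a loading control that runs elsewhere.
4. Require a doublet in DMSO, or call that pair inconclusive. Accept inhibition when treatment eliminates the upper, activated band and spares the lower.
5. Where the upper band remains, review the drug and its delivery.

Add phosphorylated and total HSP27 only if material is left, and do not increase the dose to chase that signal. Few patient strains have been characterized this way, so yours may differ from one another.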